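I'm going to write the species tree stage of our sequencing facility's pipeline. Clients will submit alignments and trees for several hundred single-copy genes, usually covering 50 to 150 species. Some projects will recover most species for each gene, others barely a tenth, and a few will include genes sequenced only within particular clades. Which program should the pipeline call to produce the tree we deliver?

The usual choice is hybrid weighted ASTRAL for everything, but its advantage depends on coverage. In simulations with noisy, discordant gene trees, it beats ASTRAL-III when genes randomly lack 20–60% of species, yet trails it at 80%, for unknown reasons. ASTRAL-III can itself fail on the sparsest data.

Have the pipeline measure the fraction missing per gene and whether the species present cluster in clades. Then branch, treating these cutoffs as approximate:

- For scattered gaps up to 60%, use hybrid weighted ASTRAL.
- Between 60% and 80%, add ASTRAL-III and flag conflicts.
- For genes confined to clades, prefer support-weighted ASTRID, with weighted ASTRAL for comparison.
- For scattered gaps of 80% or more, run Asteroid, unweighted ASTER and ASTRAL-III.

Give weighted programs trees with IQ-TREE aBayes supports, and give unweighted programs the originals.

In the sparsest branch, deliver the shared tree if all three agree. Otherwise, rerun ASTRAL-III with Asteroid's splits added to its search, adopt the rerun if its quartet score rises, and mark remaining conflicts as uncertain in the client's report.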